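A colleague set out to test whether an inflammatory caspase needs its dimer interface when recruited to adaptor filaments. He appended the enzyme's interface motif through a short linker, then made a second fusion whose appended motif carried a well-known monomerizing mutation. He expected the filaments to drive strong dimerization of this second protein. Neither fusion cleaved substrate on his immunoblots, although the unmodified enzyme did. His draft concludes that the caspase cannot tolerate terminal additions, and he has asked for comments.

Add a fusion with the motif scrambled before drawing that conclusion. Preserve its composition and linker, displace the contact residues, and assay all proteins at one concentration on the same filaments. If it matches unmodified enzyme, the original block is specific.

Your mutant appendage may simply still bind. It is tied beside an undamaged surface, whereas the mutation ordinarily impairs both subunits. Nor must filaments dislodge it, since promoting dimerization may also tighten its hold. That explanation is inferred from a single caspase, so let the new construct decide whether additions are tolerated.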